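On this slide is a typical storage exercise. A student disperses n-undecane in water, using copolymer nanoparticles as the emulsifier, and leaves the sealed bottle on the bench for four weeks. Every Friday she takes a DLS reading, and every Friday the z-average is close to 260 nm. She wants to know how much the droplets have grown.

Notice the oil. Undecane dissolves slightly in water, allowing large droplets to grow at the expense of small ones, and a z-average can miss that ripening. She cannot answer yet.

She should compare fresh and aged emulsion by analytical centrifugation, which separates the sizes that DLS lumps together. Lay the volume-weighted distributions over each other. Has the width increased beyond replicate scatter? Has the mean shifted, or a second population appeared? Width is often the more sensitive sign, so she should also check whether her Friday polydispersities rose.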